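When can you believe a cell's identity markers? Pancreatic progenitors grown from stem cells can display both standard markers and still yield few insulin-making cells, possibly because they have been partly patterned as intestine. Protocols must therefore be judged by their final yield. Looking right satisfies only some of the conditions for working.

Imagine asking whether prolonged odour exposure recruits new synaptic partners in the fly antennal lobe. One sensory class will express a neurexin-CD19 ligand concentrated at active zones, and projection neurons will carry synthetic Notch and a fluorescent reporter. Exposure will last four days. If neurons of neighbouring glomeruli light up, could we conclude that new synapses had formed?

Again a visible credential is being accepted for a harder accomplishment, a substitution that tends to exaggerate success. Active-zone staining corresponds to the progenitor markers, and selective tracing to insulin production. But this tool can fail by doing too much, so we might announce rewiring where cells merely touch.

Neurexin fusions can label other glomeruli's neurons without any odour treatment, probably through residual ligand outside synapses. Findings differ among labs, so test yours in unexposed flies, alongside synaptobrevin and syndecan fusions, the better starting choices. Count labelled uniglomerular neurons with dendrites outside the donor glomerulus, and keep only ligands that stay at the background of driverless controls while labelling the expected partners. Repeat the exposure with one of those, and confirm any recruits by electron microscopy or paired recordings.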